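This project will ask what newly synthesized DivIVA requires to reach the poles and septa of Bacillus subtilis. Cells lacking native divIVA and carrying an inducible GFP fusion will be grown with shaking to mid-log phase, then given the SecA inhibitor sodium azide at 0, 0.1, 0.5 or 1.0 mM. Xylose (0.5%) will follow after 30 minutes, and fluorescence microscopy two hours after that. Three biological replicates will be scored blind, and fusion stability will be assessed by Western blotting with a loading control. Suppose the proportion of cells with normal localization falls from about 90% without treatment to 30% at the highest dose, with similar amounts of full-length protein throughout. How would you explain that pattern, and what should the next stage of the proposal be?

Your treated cells differ from controls in more than SecA activity, since azide can also inhibit respiration and ATP synthase. However, these doses are low, and azide resistance in B. subtilis maps to secA, pointing to SecA as the most sensitive growth-limiting target. The fusion is also made after azide addition, so similar full-length levels argue against severe energy depletion as well as degradation. Partial depolarization remains possible, but DivIVA binds curved membranes largely independently of membrane potential, making this an unlikely cause of a threefold fall.

Slower growth could also leave fewer septa, a difference that would not cancel against untreated cells. Poles remain available, though, so this is unlikely to explain widespread loss of localization. Score poles and membrane-stained septa separately.

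The likeliest explanation is that newly made DivIVA needs SecA activity to reach its sites, either directly or through something SecA exports or inserts. Next, establish that attribution genetically: an azide-resistant secA allele should restore localization under azide, while SecA depletion or a temperature-sensitive allele should reproduce the defect without it. If both hold, use membrane fractionation, SecA–DivIVA interaction assays and SecY depletion to distinguish direct targeting from a downstream consequence of impaired secretion.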